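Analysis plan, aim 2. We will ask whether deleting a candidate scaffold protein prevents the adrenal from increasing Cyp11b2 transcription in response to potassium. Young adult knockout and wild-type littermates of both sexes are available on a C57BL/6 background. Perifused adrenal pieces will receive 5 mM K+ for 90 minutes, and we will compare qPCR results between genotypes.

A quick analysis could credit the deletion for a flat response in knockout males, although even wild-type male fragments show no detectable induction at 5 mM. Female fragments roughly double the transcript, so pooling sexes also dilutes any genotype difference.

We will therefore use females. One adrenal per mouse will be stimulated while its partner stays at 3 mM, giving an individual fold change of 2^(−ΔΔCt). Wild types will go first. If they fail to induce, we will troubleshoot the preparation. Once they respond, we will compare genotypes within females.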